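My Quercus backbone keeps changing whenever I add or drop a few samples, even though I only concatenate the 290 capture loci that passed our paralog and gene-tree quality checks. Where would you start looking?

I'd start with real conflict among the loci. Oak backbones have short internodes with plenty of incomplete lineage sorting and introgression, so small sampling changes can tip a concatenated tree. Run ASTRAL on gene trees with branches below 10% bootstrap collapsed, and inspect quartet frequencies at the unstable nodes. Three near-equal frequencies suggest an effective polytomy, while unequal minor frequencies suggest gene flow, which you can test with Dsuite.

Next, see which samples trigger the changes by dropping them one at a time, keeping loci and alignments fixed. Hybrids and contaminated libraries often show high heterozygosity, and poor libraries show low recovery. Build the backbone without those samples and place them afterward.

Then revisit the filter. If gene-tree quality meant recovering expected groups, it may have biased the set, and if it reruns whenever sampling changes, your loci are changing too. Compare against all loci that passed the paralog screen. Also calculate per-locus likelihood differences between the competing backbones, since two or three misaligned or cryptically paralogous loci can decide a node. Inspect the extremes and rerun without them.

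If the node still moves, report it as unresolved, or fit a SNaQ network to a reduced set of representatives.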